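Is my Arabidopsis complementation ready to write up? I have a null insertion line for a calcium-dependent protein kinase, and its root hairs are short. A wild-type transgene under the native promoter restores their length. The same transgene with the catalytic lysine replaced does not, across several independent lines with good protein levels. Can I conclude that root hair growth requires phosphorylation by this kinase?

Best answer: So far, you can say that this mutant fails to complement and that the need for catalysis is unresolved. Every line carries the same substitution, which might alter conformation or partner binding without lowering abundance. Mutating another active-site residue might too.

The most useful addition is a variant disabled from a different domain. Try single calcium-contacting residues in the EF hands, sparing contacts that hold domains together. Screen for loss of calcium-stimulated kinase activity, since the remaining EF hands may compensate. Also build a version without the kinase domain, preserving whole interaction regions. Transform the null, choose lines with matched expression, and tabulate activity against hair length.

If even one verified inactive variant complements, that argues that phosphorylation is dispensable despite your lysine mutant. Check an EF-hand rescuer for weak or selective activity, because its catalytic site remains intact. Complementation by the deletion would be firmer evidence. If everything fails, a catalytic requirement gains support without being proved. Use co-immunoprecipitation before claiming that any mutant has lost a partner.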